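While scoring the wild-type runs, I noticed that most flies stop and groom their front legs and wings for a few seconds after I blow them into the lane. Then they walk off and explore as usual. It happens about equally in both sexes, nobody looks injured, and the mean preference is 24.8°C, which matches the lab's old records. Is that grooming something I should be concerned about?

No, that's normal. Flies routinely groom after a puff of air or handling, because it disturbs their bristles and wings. Yours stop within seconds, explore normally and give a preference that matches the lab's records, so carry on and keep those runs.

A few seconds of grooming won't affect a preference measured after the usual settling period, about three minutes for a single fly or 20 to 30 for a group. Just keep the puff gentle and start the clock at the same point each time. If you score early movement, such as walking speed, skip the first minute for every fly.

I'd only look again if the pattern changes:

- If flies keep grooming throughout a run, check for dust or cleaning residue, then wash the lane and let it dry fully.
- If a mutant takes much longer to start walking, check that it moves normally with the plate at a uniform temperature, since staying near the entry point can look like a preference.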